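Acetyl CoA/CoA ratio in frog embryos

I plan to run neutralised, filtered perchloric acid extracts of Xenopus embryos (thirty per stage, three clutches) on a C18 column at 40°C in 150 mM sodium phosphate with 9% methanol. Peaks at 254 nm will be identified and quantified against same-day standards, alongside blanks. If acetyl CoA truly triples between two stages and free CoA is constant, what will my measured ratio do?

Starting in the embryo, both compounds turn over quickly, but prompt homogenisation in cold perchloric acid stops the enzymes and releases them into solution. Long-chain acyl CoAs and protein-linked CoA stay with the pellet, and neither belongs in your ratio. Liquid trapped in the yolk pellet, perchlorate precipitate or filter takes both analytes in proportion, so that loss cancels.

Neutralisation is where they could change form. Acetyl CoA hydrolyses to free CoA if the extract becomes alkaline, and free CoA can oxidise to disulfides while waiting. In cold extracts kept near pH 6 and run promptly, both changes should be small, and a few minutes on the column at 40°C adds little. Even a constant fractional loss of free CoA would leave the fold change intact. Distorting it substantially would take extensive hydrolysis or quite different losses between stages, which I wouldn't expect with matched handling.

At the detector, other nucleotides absorb at 254 nm, and blanks would not reveal one hiding under your peaks. A constant contaminant equal to the initial acetyl CoA signal would turn a threefold rise into a twofold one, while one a tenth that size would still give about 2.8-fold. However, the abundant species, such as ATP, ADP and GTP, are much more polar and run near the front in phosphate with 9% methanol. CoA is retained longer and acetyl CoA longer still, so a large hidden contribution is unlikely with well-resolved peaks. You can confirm this on one aliquot by checking that mild alkaline hydrolysis removes the acetyl CoA peak.

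Your measured ratio should rise about threefold, with the acetyl CoA peak roughly tripling and the free CoA peak staying steady. Calibrating each against its own standard, as you plan, is appropriate.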